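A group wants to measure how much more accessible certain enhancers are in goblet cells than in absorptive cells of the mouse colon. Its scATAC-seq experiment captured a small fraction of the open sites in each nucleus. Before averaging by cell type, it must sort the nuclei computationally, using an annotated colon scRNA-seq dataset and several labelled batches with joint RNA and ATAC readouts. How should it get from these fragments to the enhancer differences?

Let an enhancer's true mean accessibility be g in goblet cells and a in absorptive cells. If fractions u and v of the two assigned groups belong to the other type, with mistakes unrelated to this enhancer, the observed difference is

[(1 − u)g + ua] − [(1 − v)a + vg] = (1 − u − v)(g − a).

Thus label errors shrink the answer directly.

Now suppose each open site is captured independently with small probability p. A lone peak appears closed with probability 1 − p, whereas a gene spanning n open sites appears closed with probability (1 − p)ⁿ. This suggests why gene activity can yield better labels than the obvious input, peaks, despite omitting distal elements and despite a bridge needing no matched features.

Hence, build identically normalized matrices Z for joint and query nuclei, covering gene bodies plus 2 kb upstream. Obtain continuous reference-based scores S from the joint RNA, fit S ≈ Z_joint C by partial least squares, and label by the maximum of rescaled Z_query C. Then estimate g − a from peaks.

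The argument is only a model, and empirical support is slim. Rotate the bridge among batches and compare both inputs by mean per-type error on the rest.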